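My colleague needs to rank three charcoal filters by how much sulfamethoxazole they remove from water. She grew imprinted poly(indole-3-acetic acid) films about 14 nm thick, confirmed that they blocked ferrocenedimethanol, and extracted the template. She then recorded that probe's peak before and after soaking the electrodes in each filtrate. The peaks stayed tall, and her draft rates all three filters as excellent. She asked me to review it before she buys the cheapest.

These readings arise when bound drug further obstructs a probe that the emptied film already hinders. Once extracted, such thin films may barely impede ferrocenedimethanol, however well they blocked it beforehand. Tall peaks therefore cannot establish that the water is clean. She should repeat with fresh films and ferricyanide, whose suppression by this anionic polymer is useful. Its extracted baseline, I₀, should remain clearly below the bare current. With I as the peak after incubation, standards must give a larger (I₀ − I)/I₀ than on non-imprinted films. Only then should she calibrate and rank filters.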